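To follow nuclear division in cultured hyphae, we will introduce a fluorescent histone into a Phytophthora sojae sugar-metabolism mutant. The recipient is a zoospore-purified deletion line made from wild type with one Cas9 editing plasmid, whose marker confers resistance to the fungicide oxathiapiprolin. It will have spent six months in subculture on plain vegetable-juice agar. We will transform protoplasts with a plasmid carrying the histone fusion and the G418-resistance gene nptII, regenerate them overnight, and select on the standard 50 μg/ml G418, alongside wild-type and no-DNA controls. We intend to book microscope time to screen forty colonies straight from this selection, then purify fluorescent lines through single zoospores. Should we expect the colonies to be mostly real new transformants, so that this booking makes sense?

The colonies will be informative only if the recipient starts out sensitive to G418, so its editing history matters first. Cas9 plasmids can integrate in Phytophthora, and six months without selection, perhaps twenty-five weekly transfers, would not guarantee their loss. But even if every nucleus retains this one, it confers resistance to oxathiapiprolin, which targets an oxysterol-binding protein relative. G418 acts on the ribosome, and nptII protects by phosphorylating the drug. The old marker offers no such protection, so our new selection is independent of it.

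The metabolic deletion could conceivably alter drug tolerance, since aminoglycoside uptake depends partly on the cell's energy state. However, 50 μg/ml is roughly 0.1 mM, and a background colony would have to sustain protein synthesis through days of exposure. Nothing about a sugar-metabolism defect particularly predicts that. Poorer regeneration, whether from the deletion or from long subculture, is more plausible, but would reduce the number of colonies without making the survivors false.

We should also weigh escapes, because we may plate around a million protoplasts to recover tens of transformants. Spontaneous resistance, even at a generous one in ten million, would contribute about a tenth of a colony. Weak drug or sheltering in dense clumps could contribute more, but this is the standard dose, and such growth would show on the no-DNA plates before we reached the microscope.

Finally, a real transformant need not glow, since the fusion can be disrupted or silenced, and a young colony can contain a mixture of nuclei. If only one in five gave useful fluorescence, forty colonies would yield about eight candidates. Even at one in ten, the chance of finding none would be about 1.5 percent. The planned single-zoospore step then resolves the mixed colonies.

We can be fairly confident that most colonies will be real new transformants, and forty is a sensible number to screen. We should book the microscope and go ahead as planned.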